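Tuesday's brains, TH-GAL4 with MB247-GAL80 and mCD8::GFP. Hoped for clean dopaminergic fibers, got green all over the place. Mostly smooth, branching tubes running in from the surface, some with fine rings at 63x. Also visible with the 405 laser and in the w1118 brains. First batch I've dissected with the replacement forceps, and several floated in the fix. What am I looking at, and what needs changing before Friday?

Those are almost certainly tracheae. The rings are the cuticular ridges lining them, and cuticle autofluoresces, which explains the signal at 405 nm and in w1118. Trapped air also makes brains float, so the new forceps are probably leaving more trachea attached.

Before Friday, check under the scope that the tips meet, and hone them or borrow a good pair. Practise peeling off the silvery air sacs and surface tracheae in PBS before fixing. Fix in 4% paraformaldehyde with 0.1% Triton for about 20 minutes, making sure the brains sink.

Some internal tracheae always remain, so stain with anti-GFP and a far-red secondary, where autofluorescence is weaker. You may also rescue Tuesday's stacks if you saved a 405 channel, since real GFP fibers should be dim there and you can mask the tubes.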